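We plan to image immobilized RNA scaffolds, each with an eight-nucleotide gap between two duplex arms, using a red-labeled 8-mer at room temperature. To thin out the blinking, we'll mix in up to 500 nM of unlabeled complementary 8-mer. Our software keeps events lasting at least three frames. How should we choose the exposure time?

Your exposure has to suit the length of a binding event, and you are adding a rival that stays in solution throughout that event. Such a rival may do more than take vacant sites. It can also cut visits short, probably by working its way in while the occupant is partly detached.

If your unlabeled strand does this, an exposure chosen from probe-only movies will be too long. Events will drop below three frames and be discarded, and you will mistake lost data for successful thinning.

In short DNA gaps, 100–600 nM of complementary oligo can markedly reduce probe dwell time with no designed toehold. Results differ between labs, and for RNA this is only a suspicion, so check before settling the camera timing. Record fast movies at 0, 100, 300 and 500 nM, then repeat with a single-mismatch competitor. Fit dwell times and count localizations per molecule in each. If the effect carries over, both should fall, and more steeply with the matched strand. Choose an exposure at which most events span three frames at your working concentration. Use the probe-only timing only if dwell stays flat.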